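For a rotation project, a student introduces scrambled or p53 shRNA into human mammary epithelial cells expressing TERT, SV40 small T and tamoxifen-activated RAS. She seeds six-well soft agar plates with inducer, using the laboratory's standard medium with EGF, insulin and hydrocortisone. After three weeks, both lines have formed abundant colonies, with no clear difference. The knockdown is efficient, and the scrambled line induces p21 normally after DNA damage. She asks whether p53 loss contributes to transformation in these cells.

**1. The usual approach is to use growth medium throughout and read equal counts as no effect. What is its flaw?**

Continuous EGF, insulin and hydrocortisone can let cells form colonies even with functional p53, possibly by sparing them the stress that activates it. The high background can conceal a real effect of knockdown.

**2. How should she repeat the assay?**

She should wash the cells in supplement-free medium and omit all three supplements from the base, cell layer and overlay, while including inducer in each. On day 3, she should restore the supplements, then feed with complete medium and inducer every two to three days until counting at about three weeks. Control colonies should become scarce while knockdown colonies remain plentiful. Because the timing comes from a single cell system, she should run continuously supplemented and uninduced wells alongside.

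**3. What could she claim if the lines then separate?**

She could report p53-dependent colony formation after transient supplement deprivation. This may reflect stress tolerance as well as anchorage independence, and it does not identify which supplement matters.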